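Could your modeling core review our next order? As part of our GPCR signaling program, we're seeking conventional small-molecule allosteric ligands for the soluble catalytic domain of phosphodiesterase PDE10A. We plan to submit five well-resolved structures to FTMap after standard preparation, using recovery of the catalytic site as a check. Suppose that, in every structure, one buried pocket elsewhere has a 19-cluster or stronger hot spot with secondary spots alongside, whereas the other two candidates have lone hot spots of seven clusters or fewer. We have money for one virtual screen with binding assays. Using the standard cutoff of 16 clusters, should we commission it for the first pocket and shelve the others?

By the usual FTMap criteria, a hot spot of at least 16 probe clusters with secondary spots nearby can support a conventional small molecule, whereas an isolated spot of seven or fewer is a poor prospect. The first pocket passes in all five structures. The ranking would fail only if the method were systematically undervaluing the other sites or inflating this one.

Undervaluation is a real concern for lipid-facing sites on membrane proteins, where the binding environment differs from the one modeled. Despite the GPCR program, this target is a soluble enzyme domain, well within the method's normal scope. The weaker sites might open in conformations that were not sampled, but nothing in five structures suggests this, and docking against those structures would be unlikely to exploit such an opening.

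Inflation could come from a poorly modeled loop or a peculiarity of one crystal, but good resolution and consistent results make these less likely. Removing the catalytic metals during preparation chiefly affects the active site, and the candidate lies elsewhere. A tiny sealed cavity could attract probes without admitting a drug, but the adjoining secondary spots suggest room for a larger ligand, and burial generally favors affinity. Recovery of the catalytic site would add reassurance that the mapping behaved sensibly.

What remains is the ordinary uncertainty that a pocket able to bind ligands may not regulate catalysis. That applies to all three candidates and gives no reason to favor the weaker two.

The screen should be commissioned for the first pocket and the others shelved. Confidence is fairly high that this is the best use of the single budget, though it does not guarantee a modulator. Confirmed binders should go through an enzyme activity assay and competition with a catalytic-site ligand before being called allosteric.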